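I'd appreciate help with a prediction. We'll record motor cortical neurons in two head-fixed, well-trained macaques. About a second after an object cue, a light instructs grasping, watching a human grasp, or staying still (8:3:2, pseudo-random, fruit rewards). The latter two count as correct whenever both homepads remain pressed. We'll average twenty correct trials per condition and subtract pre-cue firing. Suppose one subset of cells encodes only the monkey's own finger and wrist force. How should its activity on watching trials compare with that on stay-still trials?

A cell that encodes only the monkey's own finger and wrist force can distinguish these conditions only if that force differs between them. In both, the animal sees an object, waits, learns that it is not to grasp, and keeps its hands on the same pads for a reward.

The main thing to weigh is that a pressed homepad doesn't guarantee constant force. A monkey could press harder or tense its fingers and still be scored correct. To change the prediction, though, that tension would have to differ consistently between watching and staying still, within your analysis window. Steady pressure is removed by the pre-cue subtraction, and occasional fidgets contribute little to a twenty-trial average. Covert imitation timed to the human's grasp would survive both steps, but it earns nothing, and well-trained macaques generally watch with quiet hand muscles. I would expect any residual force to be small beside that of a real grasp.

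Grasping is also the likeliest instruction, at eight trials in thirteen, so the monkeys may prepare after the object appears and then relax. Pre-cue subtraction wouldn't remove any associated tension. However, they cannot tell the conditions apart until the light comes on, and both require cancelling the same grasp, so any brief transient should be similar in the two.

I would therefore expect these cells to behave about the same on watching and stay-still trials, with baseline-subtracted activity near zero in both and clear modulation during the monkey's own grasp. If you later want to argue that a cell which does differ is responding to observation itself, hand and forearm EMG would support that claim, but the prediction for pure force cells is no appreciable difference.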